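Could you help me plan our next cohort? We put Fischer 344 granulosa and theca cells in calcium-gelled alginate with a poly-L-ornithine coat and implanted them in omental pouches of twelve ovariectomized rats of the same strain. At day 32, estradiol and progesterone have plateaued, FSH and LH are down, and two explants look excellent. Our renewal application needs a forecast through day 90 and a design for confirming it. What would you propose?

Most people would extend the plateau to day 90, perhaps allowing for extra progesterone as cells luteinize. That assumes the gel stays unchanged. With your formulation, estradiol can turn downward around day 40-60 and keep falling, although it remains above untreated levels. Progesterone can stay flat, gonadotropins suppressed, and explants intact, viable and nearly free of fibrosis.

Forecast a possible partial loss of estradiol with steady progesterone. Say that results vary between labs for unknown reasons, since uncoated calcium beads injected subcutaneously can sustain estradiol for twelve weeks. Then check your own implants as follows.

1. Above all, assay estradiol weekly through day 90 in both the current and new cohorts, together with progesterone, FSH and LH. Keep every draw during days 60-90, when differences should be clearest.

2. Pilot strontium chloride as the crosslinker, choosing a concentration by capsule integrity, viability and secretion. Run it beside an otherwise identical calcium group. It may prevent both visible calcification and the decline, but the evidence is limited and sustained output does not always require it.

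3. Add ovary-intact rats and ovariectomized rats given empty capsules. Make empties with each crosslinker, because strontium itself can affect bone.

4. Calculate the retained fraction, R = (T90 − C90)/(T30 − C30), where T and C are mean estradiol in treated and empty-capsule rats on those days. A value near one means stable output. Compare within-rat slopes after day 40 between crosslinkers too.

5. Examine early and late explants for mineral, confirming it with von Kossa staining.

If deposits and falling estradiol appear only with calcium, the gel is implicated, although stiffness could be responsible instead of calcification. If both groups fall or progesterone rises, investigate cell loss, oxygen supply and luteinization. Retest before promising anything beyond 90 days or with other sites or donors.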